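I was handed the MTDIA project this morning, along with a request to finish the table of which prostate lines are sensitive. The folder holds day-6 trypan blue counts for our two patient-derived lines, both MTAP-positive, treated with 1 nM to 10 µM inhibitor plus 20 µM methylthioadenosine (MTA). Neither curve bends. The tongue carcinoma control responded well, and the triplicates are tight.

I can't write "resistant" yet. The control proves that the drug works, but a line unmoved at six days may have a nanomolar IC50 at twelve, perhaps because extra MTAP protects it early on. I'll rerun both for at least 12 days, keeping the MTA, feeding fresh drugged medium every 48 hours and expanding the cultures every four days. On days 4, 8 and 12, I'll correct for discarded cells and find the dose that halves the MTA-only count. If it's still dropping, I'll continue. I'll exclude a line only if it never responds.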